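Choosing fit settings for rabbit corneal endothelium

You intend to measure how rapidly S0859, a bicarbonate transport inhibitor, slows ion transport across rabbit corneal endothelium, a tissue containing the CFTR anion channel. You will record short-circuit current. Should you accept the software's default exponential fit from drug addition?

Short-circuit current sums all net ion movement, so opposing responses overlap. In human bronchial cultures, S0859 briefly raises it slightly before lowering it. If cornea does likewise, the default fit could mislead.

Compare S0859 with solvent in CFTR-blocked tissue. If they match and unblocked traces show no transient, fit after mixing. If a transient appears, time it and try fitting afterward. Subtract the blocked trace only if it regains baseline, or you will remove real inhibition. If starting later changes the time constant, or the transient covers most of the decline, report only the plateau drop.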